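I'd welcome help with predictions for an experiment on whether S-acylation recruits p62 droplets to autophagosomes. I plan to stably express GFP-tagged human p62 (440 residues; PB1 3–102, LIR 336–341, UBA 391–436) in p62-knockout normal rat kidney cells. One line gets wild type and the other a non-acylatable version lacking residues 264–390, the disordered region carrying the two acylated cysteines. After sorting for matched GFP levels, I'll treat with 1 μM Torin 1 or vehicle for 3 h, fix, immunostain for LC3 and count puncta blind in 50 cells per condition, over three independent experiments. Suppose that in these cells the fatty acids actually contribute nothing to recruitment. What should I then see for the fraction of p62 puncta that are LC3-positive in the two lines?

Let's draw p62 as a line and mark the deletion on it. PB1, at 3–102, survives, so the protein can still oligomerise. UBA, at 391–436, survives, so it should still bind ubiquitin and can plausibly form puncta. But the LIR, at 336–341, lies inside 264–390. Along with the two cysteines, we have removed the motif through which p62 binds LC3.

Now we let the fatty acids contribute nothing. Wild-type droplets still engage LC3 through the LIR, and Torin 1 supplies more LC3-bearing membrane. The mutant has lost that direct link, and our knockout cells have no endogenous p62 to join its oligomers and lend it one. Could NBR1 rescue it? NBR1 binds the p62 PB1 domain and has its own LIR, so we may get some residual recruitment, as well as chance overlap. It is usually much less abundant, however, and is unlikely to replace a LIR on every p62 subunit.

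We also lose the nuclear export signal at roughly 303–320, so some mutant protein may collect in the nucleus, away from autophagosomes. Matching total GFP would not correct that. We should score cytoplasmic puncta separately, although the missing LIR will impair those too.

So we should see a substantial LC3-positive fraction in wild type, probably rising with Torin 1, and a markedly lower fraction in the deletion line, with little rise. That is the same pattern we would expect if acylation were essential, so this comparison cannot tell the two apart. We should instead use full-length p62 with just the cysteines substituted, C289S/C290S, confirm loss of acylation, and include a LIR mutant such as W338A/L341A as the recruitment-defective control. If the fatty acids contribute nothing, the cysteine mutant will match wild type while the LIR mutant stays low.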